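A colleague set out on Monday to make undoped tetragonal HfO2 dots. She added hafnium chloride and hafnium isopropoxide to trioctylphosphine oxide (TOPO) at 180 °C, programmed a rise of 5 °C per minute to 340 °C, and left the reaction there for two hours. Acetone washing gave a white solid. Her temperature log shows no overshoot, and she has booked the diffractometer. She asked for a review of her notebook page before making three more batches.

She should change the order of operations before repeating this. Her schedule gives monoclinic rods, however well the final temperature is controlled. Nucleation probably starts between 200 and 340 °C, where growth favors one axis. Adding the precursors to fully heated solvent bypasses that range and gives small, rounded tetragonal crystals. The mechanism is inferred, but the difference is reproducible at the following scale.

1. In a glovebox, blend 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct, which is 2 mmol of each. Seal the powder in a glass transfer vessel that fits the flask.
2. Bring 10 g of degassed TOPO, by itself, to 340 °C under argon in a 100 mL three-neck flask. Using 390 °C gives slightly smaller particles that are still tetragonal.
3. Stir vigorously and tip in all the powder against an argon counterflow. Use a shield and vent into the hood, as flammable and corrosive vapors can come off quickly.
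4. Hold the temperature. Two hours is a starting point borrowed from the ramped recipe, so refine it with aliquots.
5. Cool to about 80 °C and wash with acetone.
6. Identify the phase by X-ray or wide-area electron diffraction, bearing in mind that cubic and tetragonal hafnia are hard to separate at this size.
7. Measure a few hundred particles by TEM at low dose, since intense imaging can turn the dots monoclinic.

She should expect dots of about 3 to 4 nm with an aspect ratio near 1.3. Slightly exceeding the predicted 3.6 nm stability limit is acceptable, but a ratio of 2 or more calls for checking the temperature during addition. She should not swap in triphenylphosphine oxide, which gives monoclinic prisms. Any ligand removal or annealing needs a fresh phase check, because survival through those steps is untested.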